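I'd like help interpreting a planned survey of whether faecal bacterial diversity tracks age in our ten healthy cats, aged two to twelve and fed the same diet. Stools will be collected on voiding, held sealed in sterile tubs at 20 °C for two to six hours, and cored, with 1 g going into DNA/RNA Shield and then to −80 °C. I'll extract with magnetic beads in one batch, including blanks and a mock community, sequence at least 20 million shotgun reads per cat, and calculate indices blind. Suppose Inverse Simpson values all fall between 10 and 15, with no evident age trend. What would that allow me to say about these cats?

The comparison is between cats, so the question is what varies among their samples besides age. Diet, stabiliser and extraction batch are shared, but the wait before stabilisation ranges from two to six hours. Uneven bacterial growth or death during that interval would not necessarily cancel, and the mock community would not reveal it.

Its likely size is small, however. Inverse Simpson is governed by the abundant taxa, so hiding a substantial age trend would require sizeable changes in their proportions, either aligned with age or large enough to swamp it. The core of a sealed stool remains largely anoxic, growth is slowed at 20 °C, and DNA from cells that die remains detectable over such a short period. A minor organism rising from 0.1% to 0.4% would barely move the index. A four-hour spread in holding time is therefore unlikely to have erased a strong trend.

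Extraction bias also cancels imperfectly, because cats carry different proportions of organisms that are difficult to lyse. To flatten a real trend, that bias would have to offset the age-related change quite closely. This is unlikely with a common protocol and a well-recovered mock community, although the absolute values remain specific to the method and taxonomic level.

The result would show that these ten healthy cats on one diet had broadly similar faecal diversity, equivalent to about 10 to 15 equally abundant taxa, with no evident association with age between two and twelve years. That reading stands with the planned handling. It argues against a large age effect in this group, while leaving room for a modest one that ten cats sampled once could miss. It does not establish that they carry the same taxa, or that diversity stays constant within each cat as it ages.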